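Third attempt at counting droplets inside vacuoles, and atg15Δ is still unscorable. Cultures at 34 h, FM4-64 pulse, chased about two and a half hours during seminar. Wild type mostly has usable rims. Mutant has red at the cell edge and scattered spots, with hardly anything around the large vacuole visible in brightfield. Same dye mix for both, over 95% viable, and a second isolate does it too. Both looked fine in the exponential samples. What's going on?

Most likely the dye is still in transit, at the plasma membrane and in endosomes. Delivery takes about 30 minutes in exponential cells, but allow roughly three hours in early stationary phase. By then atg15Δ is slower still, and often incompletely labelled at three hours.

- Set the chase for each strain by testing three to six hours in spent medium, staggering pulses to image at 34 h. Emerging rims confirm slow delivery, though longer chases may not be enough. Avoid fresh medium, which mobilizes droplets.
- Otherwise, label in late exponential phase (20 to 40 µM, 30 minutes), wash, and continue to 34 h in medium from a parallel culture of each strain. Growth will dim the rims somewhat.
- If prelabelling is too faint, use brightfield or Vph1-mCherry (some enters the lumen at this age), or try 100 µM CMAC for 30 minutes.

Count from z-stacks, including wild type at the mutant's chase time. Don't score only the few mutant cells with rims, as they're probably unrepresentative.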